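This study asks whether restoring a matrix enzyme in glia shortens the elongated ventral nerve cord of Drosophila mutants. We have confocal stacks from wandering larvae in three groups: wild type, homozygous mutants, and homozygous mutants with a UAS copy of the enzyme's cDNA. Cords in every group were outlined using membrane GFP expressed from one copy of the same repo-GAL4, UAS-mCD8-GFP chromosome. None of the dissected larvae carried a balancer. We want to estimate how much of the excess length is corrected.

The primary analysis will compare the two mutant groups directly. Such a comparison can mislead when only the rescued animals carry the driver, because repo-GAL4 disrupts repo and can itself worsen a mutant phenotype. Here the chromosome used for imaging puts one driver copy in every larva. Any effect of that insertion is already in the baseline, so the comparison needs no adjustment.

1. Measure cord length with genotypes concealed, treating each larva as one observation.
2. Subtract the mean of mutants with the cDNA from the mean of mutants without it, and report a 95% confidence interval. A positive difference indicates shortening.
3. Divide that difference by the gap between mutants without the cDNA and wild type to obtain the fraction corrected.

An interval wholly above zero will be reported as rescue in this background, while a narrow interval around zero will indicate little or no rescue. A wide interval spanning zero will be called inconclusive. If the cords shorten, the usual check for leaky UAS expression will follow before we assign the effect to glia.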